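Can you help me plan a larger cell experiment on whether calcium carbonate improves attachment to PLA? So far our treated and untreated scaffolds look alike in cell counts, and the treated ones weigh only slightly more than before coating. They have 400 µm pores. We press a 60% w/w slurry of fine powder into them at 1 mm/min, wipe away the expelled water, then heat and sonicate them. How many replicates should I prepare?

Such small gains can arise when slowly pressed slurry never fills the pores, probably because it loses water and stiffens first. More replicates could merely compare nearly bare PLA with bare PLA. Remake the treated scaffolds at 100–200 mm/min, pressing directly to the same force, below yield, and lowering the stop trigger if necessary. Evidence for this fix is still preliminary, so verify that dry mass gain rises and sectioned interiors carry mineral. Then repeat your attachment pilot and use its variability to set the replicate number.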